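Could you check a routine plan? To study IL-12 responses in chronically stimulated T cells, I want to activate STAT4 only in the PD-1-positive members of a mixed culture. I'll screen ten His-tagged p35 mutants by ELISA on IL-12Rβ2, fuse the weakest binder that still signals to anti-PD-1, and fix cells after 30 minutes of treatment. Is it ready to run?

Your ELISA lets a fragment stand for an entire cell surface. Stripping away the surroundings can make a tolerable defect look crippling. A matriptase mutant, for example, seems inactive with a soluble partner protease but works with the membrane-bound form, probably thanks to their proximity.

Your cells also offer IL-12Rβ1, which probably holds IL-12 by p40. Your winner may therefore remain attached without any antibody, gain little from targeting and fail to single out your population.

Change the screen first, because rescue needs a mutant that has lost cell binding. Add p40 interface mutants, and titrate everything unfused on activated T cells, detecting the tag against wild-type and receptor-negative controls. Choose a poor binder that signals at high doses. Then mix dye-labelled PD-1-positive and unlabelled knockout cells equally. Targeting should raise phospho-STAT4 above an irrelevant-antibody fusion only in the labelled cells.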